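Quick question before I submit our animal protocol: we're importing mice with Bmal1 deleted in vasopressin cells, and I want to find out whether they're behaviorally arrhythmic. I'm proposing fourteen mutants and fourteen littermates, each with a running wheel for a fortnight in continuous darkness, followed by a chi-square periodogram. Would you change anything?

Request at least four dark weeks, and compare genotypes on the same assay and closing window. The last seven days are a usable choice, though they may miss faint rhythms. In one such line, most mutants lose detectable wheel rhythms around days 10 to 20, so a fortnight could mislead you. Most seem to keep weak home-cage rhythms, but it's unsettled whether the assay is responsible. Labs' findings conflict, so check yours: add wheel-free groups of both genotypes, and put motion sensors on every cage before making the call.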